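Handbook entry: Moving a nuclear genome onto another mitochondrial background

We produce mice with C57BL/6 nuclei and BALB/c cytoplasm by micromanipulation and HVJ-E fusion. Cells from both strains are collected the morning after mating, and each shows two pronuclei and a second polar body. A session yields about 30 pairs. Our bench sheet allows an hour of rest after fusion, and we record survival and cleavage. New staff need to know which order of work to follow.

Follow the usual order and keep the rest. Waiting is a concern after spindle transfer between unfertilized metaphase II oocytes, because manipulation can restart meiosis before sperm arrives. In that setting, injecting sperm immediately before transfer can help, although laboratories report mixed results and you should compare both orders yourself. Our cells already have two pronuclei. They are fertilized and have finished meiosis, so proceed with ordinary pronuclear transfer.

1. Place the zygotes in the usual cytoskeletal inhibitors, which let the membrane pinch off without tearing.
2. Remove both BALB/c pronuclei so that no recipient nuclear genome remains.
3. Aspirate both C57BL/6 pronuclei with minimal cytoplasm, because that cytoplasm carries unwanted mitochondria.
4. Expose this karyoplast briefly to HVJ-E and place it against the recipient membrane under the zona, since fusion requires contact.
5. Wash thoroughly to remove the inhibitors, and allow the scheduled hour for recovery.
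6. Confirm fusion and culture alongside unmanipulated zygotes, so that any loss of survival or cleavage from handling is visible.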